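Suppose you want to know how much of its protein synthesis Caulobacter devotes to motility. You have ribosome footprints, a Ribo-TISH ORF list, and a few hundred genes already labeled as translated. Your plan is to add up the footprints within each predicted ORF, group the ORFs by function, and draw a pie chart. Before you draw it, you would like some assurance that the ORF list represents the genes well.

Think about what those sums depend on. You count only the reads between the predicted boundaries, and on bacterial data this caller tends to give you a small piece of each gene. Picture a gene of 1,500 bases with a call covering the last 150. Do they share a stop codon? Yes. Would a check based on stops pass it? Yes. Yet with even coverage, you have lost nine tenths of its reads. The loss varies from gene to gene, so your slices are distorted.

So test the lengths first. Call a labeled gene recovered only if one prediction on the same strand covers 70% of it and at least 70% of that prediction lies within it. In bedtools intersect, that is `-u -s -f 0.7 -r`, with your labeled genes as `-a` and the calls as `-b`. Work out the fraction recovered, then do it again at 0.01 and 0.9. Seventy is just a sensible convention, so look at all three.

If recovery collapses as you tighten the rule, open a genome browser. If you see fragments, count over annotated coding regions or use a caller that passes this test.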